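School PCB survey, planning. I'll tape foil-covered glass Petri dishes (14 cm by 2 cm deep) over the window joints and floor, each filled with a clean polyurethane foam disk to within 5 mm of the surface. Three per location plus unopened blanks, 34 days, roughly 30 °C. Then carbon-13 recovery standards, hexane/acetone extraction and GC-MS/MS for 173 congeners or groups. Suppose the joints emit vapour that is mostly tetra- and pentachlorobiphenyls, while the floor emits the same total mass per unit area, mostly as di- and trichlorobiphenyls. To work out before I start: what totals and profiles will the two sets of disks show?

Each dish is a small closed chamber. PCBs leave the surface, diffuse across the 5 mm gap and dissolve in the foam, which keeps the air beside it nearly clean. As long as the foam remains a strong sink, the collected mass is emission rate multiplied by covered area and time. Di- to pentachlorobiphenyls have similar diffusion coefficients in air, so crossing the gap does little to sort them.

The point to check is whether the foam approaches equilibrium with the floor's lighter congeners over 34 warm days. The dish covers about 154 cm². With a diffusion coefficient of roughly 0.05 cm²/s, the gap transfers the equivalent of about 1.3 m³ of air daily, or 45 m³ overall. At 30 °C, a disk of about 5 g has a capacity equivalent to very roughly 100 m³ of air for dichlorobiphenyls, 200 m³ or more for trichlorobiphenyls, and 500 m³ upwards for the heavier groups. That suggests shortfalls of around 20% for di-, 10% for tri-, and a few percent for tetra- and pentachlorobiphenyls. They would be smaller if release is limited by diffusion within the flooring. This is comparable to ordinary replicate scatter and far too little to disguise either profile. The labelled standards will correct for losses during extraction and concentration.

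The two sets should therefore show similar totals, with the floor perhaps slightly lower, and clearly different profiles. Joint disks will be dominated by tetra- and pentachlorobiphenyls, and floor disks by di- and trichlorobiphenyls. For each 1 µg/m² per day emitted across the covered area, I expect about 0.5 µg per disk.

I'll subtract the blanks, divide by 0.0154 m² and 34 days, and report the mean and spread for each location alongside its congener percentages. The totals will give the source strengths, and the profiles will tell the sources apart.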